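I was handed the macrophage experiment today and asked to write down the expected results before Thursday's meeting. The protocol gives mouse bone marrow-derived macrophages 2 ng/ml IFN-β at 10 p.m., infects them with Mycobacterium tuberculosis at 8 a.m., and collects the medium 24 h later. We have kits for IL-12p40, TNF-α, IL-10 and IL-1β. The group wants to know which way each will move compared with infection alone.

My first thought is that more IL-10 means less IL-12. But 10 p.m. to 8 a.m. is ten hours, and suppression is what I should expect when IFN-β arrives within about two hours of infection. For an 8–12 h head start, I should predict higher p40 and modestly higher TNF-α, with IL-10 also up. IL-1β suppression may weaken, but should not reverse.

The support for this switch is narrow, so I want to see it in our cells. I will dose at 12, 10, 8, 4, 2 and 0 h before one shared infection, handle medium changes identically, and harvest together. I will divide each treated value by its untreated infected control and repeat with fresh preparations. I can claim a reversal only if the zero-hour p40 ratio is below one while the early ratios in that run exceed one.

If anyone suggests receptor knockouts, those need their own prediction. Without added IFN-γ, they should make less p40, TNF-α and IL-10, and more IL-1β. I must also avoid calling p40 bioactive IL-12.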